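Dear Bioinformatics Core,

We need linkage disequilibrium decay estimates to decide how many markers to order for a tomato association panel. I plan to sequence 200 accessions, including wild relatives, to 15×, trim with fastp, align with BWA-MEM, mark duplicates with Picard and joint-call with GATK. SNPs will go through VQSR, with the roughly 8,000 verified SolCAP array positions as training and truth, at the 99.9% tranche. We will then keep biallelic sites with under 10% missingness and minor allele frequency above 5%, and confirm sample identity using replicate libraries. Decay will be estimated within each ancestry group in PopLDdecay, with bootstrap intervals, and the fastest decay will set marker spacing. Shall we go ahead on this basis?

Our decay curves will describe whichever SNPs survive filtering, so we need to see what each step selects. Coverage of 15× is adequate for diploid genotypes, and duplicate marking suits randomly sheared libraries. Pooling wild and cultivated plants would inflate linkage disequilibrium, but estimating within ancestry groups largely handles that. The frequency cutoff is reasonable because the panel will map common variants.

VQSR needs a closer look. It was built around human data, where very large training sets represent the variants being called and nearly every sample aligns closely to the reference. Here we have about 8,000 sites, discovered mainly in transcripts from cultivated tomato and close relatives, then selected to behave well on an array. A modest list can serve if its examples are sound, but does behaving well on an array mean being well called in our reads? It need not. Some real SNPs will probably show poor mapping or strand bias here, and VQSR will learn those features as acceptable. The 99.9% tranche must then retain all but about eight truth sites, so even a small poorly called fraction would drag the cutoff down. That makes excessive leniency a more pressing risk than rejection of wild variants.

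The false SNPs admitted would correlate weakly with their neighbours, shortening apparent decay and inflating our order. Frequency filters would not remove common mapping errors, and neither replicates nor bootstrapping would expose the bias.

We should proceed with one change: hard-filter the array sites on our own raw callset's annotations, removing those with QD < 2, FS > 60, MQ < 40 or SOR > 3. Only the survivors should serve as training and truth when we recalibrate the whole callset.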